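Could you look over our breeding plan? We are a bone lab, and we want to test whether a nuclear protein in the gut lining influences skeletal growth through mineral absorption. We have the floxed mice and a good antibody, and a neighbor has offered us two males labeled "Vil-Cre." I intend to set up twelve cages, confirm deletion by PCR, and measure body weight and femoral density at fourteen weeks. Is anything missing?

Establish that your driver deletes in essentially every crypt before you fill those cages. Breed a few knockouts and stain rolled duodenum, jejunum, ileum and colon with your antibody, checking that stroma stays positive. For each mouse and region, calculate the share of crypts retaining the protein. You want almost none, as nobody knows a safe allowance.

PCR will show deletion even in a patchwork gut, whose normal stretches might absorb enough mineral to build normal bone. Ask which allele those males carry. The constitutive Robine transgene, Tg(Vil1-cre)20Syr, misses a tenth or more of the epithelium with floxed Lsd1, and the mice appear well. JAX 021504 removes Lsd1 fully, producing underweight mice with diarrhea. Masking is the probable explanation, but other labs' experience varies, so let your own staining decide.

If patches keep appearing, switch lines and test again. Once a driver passes, mate Cre-positive fl/+ animals with fl/fl partners and use Cre-negative fl/fl littermates as controls. Begin weighing by day 14, and repeat the crypt counts when you collect the femurs.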